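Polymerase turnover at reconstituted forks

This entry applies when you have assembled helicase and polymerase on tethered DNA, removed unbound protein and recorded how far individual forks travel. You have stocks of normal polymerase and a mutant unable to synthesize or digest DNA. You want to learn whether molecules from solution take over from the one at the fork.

1. Record forks with buffer, active enzyme and equally concentrated mutant, because mutant may stabilize the helicase as well as compete. Testing it against buffer alone confuses these effects.
2. Compare uninterrupted runs. Equal increases suggest stabilization, since catalysis was unnecessary. Mutant runs falling short of active runs suggest exchange.
3. Saturate a bulk reaction with mutant. Normal growth ending near the unchallenged single-molecule total length suggests that it only fills vacancies.
4. Never infer turnover from the polymerase's lifetime alone, because a helicase may hold it far longer.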